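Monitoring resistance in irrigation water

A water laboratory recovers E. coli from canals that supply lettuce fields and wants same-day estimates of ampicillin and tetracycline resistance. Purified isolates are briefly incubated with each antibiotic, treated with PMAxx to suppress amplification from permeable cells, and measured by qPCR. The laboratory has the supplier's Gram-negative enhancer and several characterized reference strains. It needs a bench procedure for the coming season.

The usual procedure puts enhancer in every tube and equates lost signal with susceptibility, which risks undercounting ampicillin resistance. With enhancer present, resistant cells exposed to ampicillin can give as little signal as heat-killed cells. Unexposed cells tolerate the additive, so ordinary live and dead controls give no warning. Dropping it everywhere risks overcounting tetracycline resistance, because susceptible cells can continue to exclude the dye.

Write a separate procedure for each antibiotic. Incubate resistant and susceptible references at about 10^7 CFU/mL for 30 minutes at 37°C, with and without 16 µg/mL ampicillin or 8 µg/mL tetracycline. Divide each suspension among no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. Allow 10 minutes in darkness, then 10 minutes of illumination on ice.

Calculate ΔCt = Ct with dye − Ct without dye. Adopt the treatment in which exposed resistant cells resemble live controls and exposed susceptible cells give clearly larger values. Expect to use enhancer for tetracycline only. Because support for that pairing is limited, carry both exposed references in every batch and validate canal isolates against broth microdilution.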